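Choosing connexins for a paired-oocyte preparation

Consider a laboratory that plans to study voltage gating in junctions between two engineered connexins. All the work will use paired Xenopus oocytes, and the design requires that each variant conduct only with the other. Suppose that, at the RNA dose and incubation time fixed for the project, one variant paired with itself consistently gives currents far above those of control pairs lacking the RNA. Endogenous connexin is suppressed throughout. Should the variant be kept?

A selectivity result is judged against the system in which the protein will be used. When a connexin is destined for mammalian tissue, self-coupling in oocytes does not by itself justify redesign, since a variant can give that result and yet show no detectable self-coupling in mammalian cells.

In this project, the test system and the working system are the same. The variant couples with itself in oocytes, at the very dose and incubation time that the experiments will use, and the control pairs show that the current depends on the injected RNA. The measurement therefore answers the laboratory's question directly. Whatever the protein might do in another host, it breaks the design requirement in this one, and recordings from mammalian cells could not change the decision.

The ordinary course is the correct one. Set the variant aside, keep its partner, and make new substitutions at the extracellular docking surface. Put the new candidates through the usual oocyte screen under the project's conditions, and adopt one that conducts with the partner while its self-pairs remain at the control level.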